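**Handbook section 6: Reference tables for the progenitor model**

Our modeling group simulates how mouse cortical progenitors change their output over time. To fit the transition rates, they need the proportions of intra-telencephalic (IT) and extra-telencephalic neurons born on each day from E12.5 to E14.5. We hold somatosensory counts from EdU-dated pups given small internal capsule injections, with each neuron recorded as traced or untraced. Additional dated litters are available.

Build the table from pups whose corpus callosum was saturated with tracer.

1. Fill the tract at P5 with 0.5% fluorescent cholera toxin B, about 460 nl at each of two sites, because many IT neurons later lose their callosal axons.
2. Count contralaterally at P10, rejecting sparse upper-layer labeling, since underfilling hides IT cells.
3. Supply traced EdU neurons divided by all excitatory EdU neurons, by layer and day.
4. Leave the old untraced cells unassigned. Capsule injections mainly capture E13.5 births and miss non-callosal E12.5 neurons, so entering those as IT could run the fitted sequence backward.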